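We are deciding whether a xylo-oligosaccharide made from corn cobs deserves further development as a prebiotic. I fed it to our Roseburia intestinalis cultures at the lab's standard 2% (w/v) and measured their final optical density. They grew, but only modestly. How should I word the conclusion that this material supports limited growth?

For now, state the OD reached on 2% and add that it may underestimate maximum yield. Biomass sometimes declines as oligosaccharide is added, so a good substrate can look mediocre at the standard dose. I do not know whether Roseburia behaves this way.

To find out, prepare 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% in identical base medium, inoculate equally, and track three independent cultures per level for roughly three days. Base your verdict on the highest blank-corrected final OD that holds up on repetition, and give its concentration.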